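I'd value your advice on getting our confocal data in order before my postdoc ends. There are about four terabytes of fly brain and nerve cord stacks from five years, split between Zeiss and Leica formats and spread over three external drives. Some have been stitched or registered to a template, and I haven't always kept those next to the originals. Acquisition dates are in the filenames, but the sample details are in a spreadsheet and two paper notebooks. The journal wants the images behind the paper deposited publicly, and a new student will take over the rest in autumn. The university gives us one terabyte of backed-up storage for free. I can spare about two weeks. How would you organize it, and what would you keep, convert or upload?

Back everything up first, onto an 8 TB drive with checksums, and ask about buying more university storage. Keep all originals as CZI or LIF, since Fiji reads both.

Spend week one on the paper. Deposit its raw and processed stacks in the BioImage Archive, which is free, starting early because uploads are slow. Convert to OME-TIFF only if requested.

In week two, make one folder per date and sample, with raw and processed subfolders. Extend your spreadsheet to list path, genotype, stain and figure, prioritizing what the student needs. Scan the notebooks rather than transcribing them. Keep registration transforms, templates and final outputs, and drop intermediates.

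Use the free terabyte for the index, scans, scripts and active data, and store a second full copy elsewhere. Finally, have a colleague find three samples using only your README.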